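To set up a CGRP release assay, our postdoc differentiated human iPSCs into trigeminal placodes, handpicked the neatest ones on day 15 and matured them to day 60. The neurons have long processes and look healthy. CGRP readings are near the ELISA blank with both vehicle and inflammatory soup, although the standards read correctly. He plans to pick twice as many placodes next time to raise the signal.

CGRP output from these cultures reflects neuronal fate, which appears to depend on the flat cells around the placodes. Picking removes those cells and yields mostly non-peptidergic neurons, so doubling the harvest is unlikely to help. Next time, he should dissociate the complete day 15 culture with Accutase and plate 200,000 total cells/cm² on Matrigel, in maturation medium containing 2 µM forskolin. Because the evidence is sparse, he should confirm neuronal CGRP and soup-evoked release from day 55 onward, with equal forskolin in the vehicle wells.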